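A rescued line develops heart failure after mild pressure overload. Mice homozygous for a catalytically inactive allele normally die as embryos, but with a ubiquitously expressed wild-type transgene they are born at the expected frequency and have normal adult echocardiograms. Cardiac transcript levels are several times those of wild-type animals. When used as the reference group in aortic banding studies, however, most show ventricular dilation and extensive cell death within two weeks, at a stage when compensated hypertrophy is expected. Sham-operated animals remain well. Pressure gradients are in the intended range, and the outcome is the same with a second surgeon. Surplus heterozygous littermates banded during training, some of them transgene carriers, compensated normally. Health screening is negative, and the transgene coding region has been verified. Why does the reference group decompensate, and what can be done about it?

Most likely the transgene makes enough active enzyme for development but not for the stressed adult heart. The heterozygous carriers compensated, which argues against overexpression toxicity and suggests that an endogenous wild-type allele supplies something the transgene does not.

I would consider these causes, in order:

1. There is too little active enzyme. Abundant transcript can yield little extra protein, and inactive protein from two alleles may compete for partners. Measure total cardiac protein relative to mice without the transgene. For a fold change R, the wild-type share is roughly (R − 1)/R, so anything under twofold suggests less than a heterozygote's nominal half. This assumes unchanged mutant protein levels, so also measure activity and downstream signaling under load. Better protein expression or rescue on a null background may help.
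2. Expression is mosaic. Even "ubiquitous" transgenes variegate, so high bulk RNA can hide myocytes that contain only inactive enzyme and die under load. Look with transgene-specific in situ hybridization or tag staining. If it is patchy, use another founder or a single-copy Rosa26 insertion.
3. The transgene lacks native regulation or a necessary isoform. Its promoter may fade under load when the endogenous gene would be induced, and a verified cDNA can still be the wrong splice form. Compare wild-type transcripts specifically in sham and banded hearts, since your assay may also count mutant RNA. A genomic BAC transgene can restore both features.

Start with lysates and sections from hearts you already have. Then band wild-type, heterozygous carrier and rescued littermates, about five each plus shams, and collect at two to three days, before cell loss distorts the picture. Death concentrated in transgene-negative myocytes supports mosaicism, whereas uniform expression points to the other two causes. Match transgene copy number and substrain, because the training animals only clear the insertion site if they carried the same dose.

Meanwhile, treat the rescued line as a probable partial loss-of-function mutant, which as a reference would understate the gene's importance. Use heterozygous carriers as controls, and include wild-type littermates in every comparison. If the aim is to test catalytic function in the adult heart, the cleanest fallback is an inactive allele over a floxed endogenous allele, with inducible cardiomyocyte Cre. Use tamoxifen-treated, Cre-positive flox/+ controls, and wait four to six weeks before banding so that transient Cre cardiotoxicity resolves.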